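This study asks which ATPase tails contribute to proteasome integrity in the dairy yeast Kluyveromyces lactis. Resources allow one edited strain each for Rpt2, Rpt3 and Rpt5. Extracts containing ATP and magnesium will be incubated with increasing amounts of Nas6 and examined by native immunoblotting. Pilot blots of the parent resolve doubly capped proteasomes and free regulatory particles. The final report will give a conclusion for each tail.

Conclusions will rest on alleles lacking the complete three-residue HbYX motif. Single-residue deletions will not be used, because in Saccharomyces cerevisiae they reveal the roles of Rpt3 and Rpt5 but miss the weaker role of Rpt2. Complete deletions leave adequate 26S in that species. Neither point is established for K. lactis, so we will first verify viability and starting 26S. A tail will count as contributing if Nas6 lowers doubly capped particles and raises free regulatory particles, relative to untreated extract, at doses that spare the parent. Otherwise, we will report no detected contribution.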